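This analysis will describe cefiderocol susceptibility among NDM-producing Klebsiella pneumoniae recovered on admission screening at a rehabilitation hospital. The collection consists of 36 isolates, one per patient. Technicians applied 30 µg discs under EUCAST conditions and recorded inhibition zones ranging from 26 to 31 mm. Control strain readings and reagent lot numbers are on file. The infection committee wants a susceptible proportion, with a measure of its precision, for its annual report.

Report the disc results as they stand, without confirmatory testing. The smallest zone is 26 mm, which is on the susceptible side of the breakpoint and clear of the area of technical uncertainty (ATU).

Confirmation becomes necessary when metallo-β-lactamase-producing Enterobacterales give zones within or below the ATU. Many such isolates prove susceptible by iron-depleted broth microdilution, so counting them from the disc can greatly exaggerate resistance. Although the organism and enzyme here fit that description, the collection contains no resistant or uncertain readings that could be false.

The analysis will proceed in five steps.

1. The analyst will verify species, carbapenemase result and the absence of duplicate patients.
2. Control zones will be checked against their permitted ranges for every testing day. Isolates from any invalid run will be tested again.
3. Each diameter will be categorised using the current EUCAST Enterobacterales table, and the version will be recorded.
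4. Percentage susceptibility will be calculated as 100 times the number of susceptible isolates divided by the number tested, with an exact binomial 95% confidence interval. If all 36 records pass the checks, this is 100%, with an interval of about 90% to 100%.
5. The report will name disc diffusion as the method, identify the disc and agar manufacturers, and show the distribution of diameters.

Two qualifications will accompany the estimate. Isolates from one hospital may belong to a few clones, so the interval may overstate precision and the rate should not be applied elsewhere. Also, falsely susceptible disc results appear uncommon, although the evidence rests on few resistant isolates. The laboratory can examine this in its routine verification by including strains with known resistant MICs.

Neither qualification delays the report. Should a later isolate give a zone within or below the ATU, it will be held as pending until microdilution assigns its category.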